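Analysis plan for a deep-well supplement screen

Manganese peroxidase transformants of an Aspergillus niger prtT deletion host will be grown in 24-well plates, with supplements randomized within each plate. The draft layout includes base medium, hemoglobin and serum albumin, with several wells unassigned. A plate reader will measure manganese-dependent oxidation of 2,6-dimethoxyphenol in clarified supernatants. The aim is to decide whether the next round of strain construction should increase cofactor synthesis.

Albumin is the only heme-free protein in this layout. It tends to recover little of hemoglobin's benefit, so the gap between them cannot be assigned to heme. Soy or milk can close that gap even after prtT deletion, while hemin may have no effect.

The layout will therefore add 5 g/L soy protein, 7.5 g/L skim milk, fresh hemin, and hemin with soy. Soy and milk will come from 50 g/L stocks autoclaved for 15 minutes. Hemoglobin will be filtered and matched by protein dose. All wells will contain 5 g/L casamino acids, and each medium will have an uninoculated blank.

For each transformant on days one through four, we will compute R = (supplement − base)/(hemoglobin − base) from blank-corrected rates within a plate. An R near or above one for soy or milk will mean that added heme is unnecessary, directing construction toward proteolysis and secretion. Cofactor synthesis will take priority only if hemin helps, alone or with soy.

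Because published experience is mixed, we will confirm the outcome in flasks.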